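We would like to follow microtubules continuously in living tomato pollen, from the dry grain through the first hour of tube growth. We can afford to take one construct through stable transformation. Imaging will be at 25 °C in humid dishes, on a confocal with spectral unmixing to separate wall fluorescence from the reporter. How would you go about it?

The glowing pollen wall worries most newcomers, but your unmixing should handle it. The harder demand is that a single marker must give contrast in both a waking cell and a growing one. Tagging a polymer's own subunit is customary, yet it works only where the filaments gather enough label to stand above the unassembled supply.

Choosing tubulin could therefore spend your one transformation on a line that misses the opening events. In Arabidopsis grains, even native-promoter pollen tubulins in their own mutants can stay diffuse, possibly for that reason, and EB1 fusions can fail too. Evidence from other laboratories is mixed, and tomato needs its own test.

My first choice would be the MAP4 microtubule-binding domain, with mCherry on its N-terminus, under LAT52. At moderate levels it labels Arabidopsis grains and tubes without impairing germination, growth or fertility. Verify the domain's source before ordering, since the conventional one is mammalian but the pollen marker has been described as Arabidopsis-derived. Screen moderately bright tomato lines for filaments at both stages, and check those three traits. Because tubes can grow almost normally without microtubules, also compare both stages with anti-β-tubulin staining of wild type, rejecting over-bundled lines.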